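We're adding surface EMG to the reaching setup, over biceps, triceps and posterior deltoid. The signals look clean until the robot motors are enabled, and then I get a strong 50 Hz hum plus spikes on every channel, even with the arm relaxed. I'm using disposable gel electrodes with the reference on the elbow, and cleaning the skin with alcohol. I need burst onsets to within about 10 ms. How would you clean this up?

This is most likely a ground loop causing the hum, with switching noise from the motor drives causing the spikes. Run the EMG amplifier and laptop on battery, and optically isolate any trigger or USB link to the robot. If you need mains, use the approved isolated supply, and never disconnect a protective earth.

To find the route, record with the motors enabled while someone holds the handle, then lets go, then with the sync cable unplugged. If letting go helps, insulate the handle and arm support. If unplugging helps, isolate that link. If neither does, keep leads short, twisted and away from motor cables, and have the robot's earthing and cable shields checked.

Alcohol alone often leaves impedance high, so abrade lightly, including under the reference, and aim for under 10 kΩ, similar within each pair. Try the reference on the acromion, where it moves less. If noise persists, borrow electrodes with built-in preamplifiers.

Sample at 2 kHz or more and remove remaining spikes with a short Hampel filter before band-passing at 20 to 450 Hz. Subtract a fitted 50 Hz sinusoid and its harmonics, since notch filters can ring around onsets. Then apply the Teager-Kaiser operator, rectify, smooth over no more than 10 ms, and set a threshold from rest with the motors on. Check your timing by adding simulated bursts to that resting noise.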